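An enlarged spontaneous signal at a hyperexcitable fly synapse looks like the work of one unusually potent vesicle of transmitter. It probably comes from several vesicles discharged together. Using it as the single-vesicle yardstick makes every stimulated response seem to contain too few.

A similar shortfall occurs when neural responses are sorted into clusters to identify what they encode. Correlated variables, such as the values of offered and chosen rewards, probably blur into one cluster and are counted once. The two cases share a logical error: an unresolved combination is accepted as one item.

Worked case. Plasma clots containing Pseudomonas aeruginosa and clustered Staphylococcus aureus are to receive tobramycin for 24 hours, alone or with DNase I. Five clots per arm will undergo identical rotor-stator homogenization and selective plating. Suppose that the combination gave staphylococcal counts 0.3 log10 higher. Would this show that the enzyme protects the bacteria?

The counted item may again be composite, and dividing composites increases their number. Cells correspond to vesicles or variables, and a colony to the single signal or cluster. Here, however, the undercount can differ between arms, because DNase probably fragments aggregates that homogenization spares. Twice as many colonies could come from fewer survivors, making a helpful enzyme appear protective.

The result would show neither protection nor absence of benefit without an enzyme-only control and an examination of clumping. Obtain mean log10 counts for vehicle (V), enzyme (E), antibiotic (A) and combination (C). Calculate (C − A) − (E − V) with its confidence interval. If E − V were 0.8, this would be −0.5, supporting enhanced killing only if dispersal inflates counts similarly with and without antibiotic. Because that assumption needs validation, inspect the homogenates. Where aggregation differs, wash out the drug, disperse half of each sample under conditions shown to preserve viability, and recount at matched particle sizes.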